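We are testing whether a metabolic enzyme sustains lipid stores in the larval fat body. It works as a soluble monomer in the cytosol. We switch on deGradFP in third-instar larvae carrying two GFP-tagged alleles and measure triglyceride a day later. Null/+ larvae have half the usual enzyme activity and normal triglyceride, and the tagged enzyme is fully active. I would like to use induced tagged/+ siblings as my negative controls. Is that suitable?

Yes, use those siblings. Induced heterozygotes can mislead when the destroyed protein has already been built into a structure, whose remaining parts may then fail. Your enzyme works alone in solution, so removing tagged molecules leaves the others working, at about the level you know is sufficient.

Induce both genotypes together and compare triglyceride per unit protein across independent crosses. Experience with protection by a wild-type allele varies between labs, so confirm in your first run that the controls match uninduced tagged/+ larvae before relying on them.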